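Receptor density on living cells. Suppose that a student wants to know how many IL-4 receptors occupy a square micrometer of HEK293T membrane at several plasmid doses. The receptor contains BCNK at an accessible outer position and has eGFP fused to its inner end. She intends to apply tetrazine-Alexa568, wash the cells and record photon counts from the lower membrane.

A density taken straight from the dye signal could be about five times too low. On live cells, labeling begins with a burst of 1-2 minutes and then continues over tenfold more slowly. The flattening resembles saturation, yet five minutes at a tolerated dose marks only about a fifth of the copies. Solution kinetics overestimate the yield, extra dye brings diminishing returns, and warming helps little.

This behavior is established for one IL-4 receptor site with this dye and cell line. Findings vary among laboratories, and yield depends on site and ligand binding, so the student must measure her own labeled fraction.

1. Label pre-chilled cells with 1.6 µM dye for 5 minutes on ice. In practice, higher doses make cells look abnormal.
2. React 100 nM dye with a 500-fold excess of BCNK for 30 minutes to remove tetrazine quenching. Measure the brightness per molecule of this product and of eGFP in solution by fluorescence correlation spectroscopy, at the imaging settings.
3. Image 15-40 cells, using cells without BCNK for background. Divide each channel's membrane count rate by the matching brightness to obtain molecule numbers.
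4. Divide the eGFP number by 0.8 to include dark molecules. The dye number divided by this total is the labeled fraction.
5. Repeat with 2 and 30 minutes of labeling.
6. Confirm that a saturating, fully labeled 1:1 ligand reads 100% on receptor lacking BCNK, because overcounted eGFP imitates poor labeling.

The calibration is reproducible, although it has not been compared directly with calculated yields. It reveals a shortfall without explaining it.

If labeling nears 100% in healthy cells, she should use the shortest sufficient time with little or no correction. If it slows well below that, she should hold dose, timing, cell density and washes constant and divide every dye count by the fraction for that site and ligand state.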